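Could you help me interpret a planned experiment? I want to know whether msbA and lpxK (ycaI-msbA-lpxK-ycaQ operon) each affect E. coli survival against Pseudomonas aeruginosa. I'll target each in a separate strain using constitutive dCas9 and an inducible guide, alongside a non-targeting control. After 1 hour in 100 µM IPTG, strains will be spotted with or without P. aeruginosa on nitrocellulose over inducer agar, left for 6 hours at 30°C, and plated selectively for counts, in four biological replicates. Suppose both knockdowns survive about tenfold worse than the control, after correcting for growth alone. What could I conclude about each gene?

Let's draw the transcript running through ycaI, msbA, lpxK and ycaQ, and park dCas9 on it. It blocks RNA polymerase, so a guide in msbA also cuts transcription of lpxK and ycaQ. A guide in lpxK cuts ycaQ and may lower msbA by destabilising the truncated message. That upstream effect is variable, but downstream repression is usually strong, easily enough to produce matching phenotypes. Our non-targeting control cannot reveal it.

Could we just be seeing sick cells, since both genes are essential? Correcting for growth alone handles much of that, provided the monocultures remain reasonably viable, so an extra tenfold loss suggests real sensitisation. But LpxK helps make lipid A and MsbA exports it across the inner membrane, so either is a plausible cause, and loss of LpxK alone could explain both strains.

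We could conclude that repressing this part of the operon impairs survival against P. aeruginosa, but not that each gene does so individually. The msbA result says nothing separate about msbA, while lpxK is a good candidate with ycaQ not excluded. To separate them, we would complement each knockdown with guide-resistant msbA, lpxK or both, adding ycaQ if rescue is incomplete. If the msbA strain stays sensitive with lpxK restored and recovers when msbA is added too, msbA has its own effect.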